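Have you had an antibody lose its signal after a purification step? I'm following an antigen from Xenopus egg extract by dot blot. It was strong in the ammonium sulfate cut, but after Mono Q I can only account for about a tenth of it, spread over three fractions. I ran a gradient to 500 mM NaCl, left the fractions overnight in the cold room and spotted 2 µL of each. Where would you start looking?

I'd start on the column, because 500 mM NaCl doesn't elute everything from Mono Q, especially very acidic proteins or those bound to nucleic acid. Wash with 1 M and then 2 M NaCl, and spot those beside the flow-through and a twofold dilution series of the load.

If the antigen is in the high-salt wash, extend the next gradient to 1 M. If it's in the flow-through, leftover ammonium sulfate probably prevented binding, so desalt the load until its conductivity is near that of your starting buffer.

Next, check the accounting. Dilution can leave much of the antigen below detection in 2 µL spots, and a saturated load spot makes comparison unreliable. Apply 50 to 100 µL with a vacuum manifold, then multiply by each fraction's volume.

Overnight loss to proteolysis or tube walls comes next. Compare a fresh aliquot of the load with one diluted in column buffer and left overnight. If it fades, use protease inhibitors and low-binding tubes, and assay the same day.

If it's still missing, pool a little of every fraction, including the flow-through and washes. More signal than the parts predict suggests that the epitope needs two components that the column separated. In that case, try gel filtration instead.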